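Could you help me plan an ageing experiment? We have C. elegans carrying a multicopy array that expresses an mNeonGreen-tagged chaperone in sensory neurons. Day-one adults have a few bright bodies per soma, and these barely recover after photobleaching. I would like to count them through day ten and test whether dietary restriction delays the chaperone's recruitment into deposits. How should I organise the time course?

First establish that your count reports the chaperone, or you could spend months measuring how diet affects its tag. Although monomeric in vitro, mNeonGreen alone forms largely immobile foci in worm neuronal cell bodies, so poor recovery cannot identify chaperone deposits. These foci weaken but persist at single copy, and moving the tag may also preserve them.

1. Make an mNeonGreen-only line with the same promoter and similar expression. Compare the size and frequency of foci in the same neurons, using unsaturated images.
2. Build single-copy chaperone fusions with mNeonGreen and with monomeric EYFP, which stays diffuse alone even when overexpressed. Match their expression and confirm A206K, since ordinary EYFP forms some foci. Do not substitute mCherry, which also aggregates.
3. Proceed if the bodies survive the swap, are absent from the matching tag-only line, and agree with chaperone antibody staining. Otherwise, treat them as possible tag aggregates.
4. Run the time course with the monomeric EYFP fusion. Include its tag-only control at every age and on both diets, because the limited evidence covers only young adults.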